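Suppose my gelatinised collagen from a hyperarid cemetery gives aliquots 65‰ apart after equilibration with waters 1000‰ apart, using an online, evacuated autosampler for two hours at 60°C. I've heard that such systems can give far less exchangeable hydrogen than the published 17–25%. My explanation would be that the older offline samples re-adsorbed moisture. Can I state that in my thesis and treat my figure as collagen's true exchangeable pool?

No, both claims are unproven. Each reading is (1 − f)δfixed + fδexchangeable. Subtracting paired readings cancels the fixed hydrogen, leaving f = Δaliquots / (αΔwaters). Taking the fractionation factor α as 1 gives 6.5%, close to the roughly 6% such collagen shows under your conditions.

Nothing in that subtraction identifies a cause. Moisture may have raised the older estimates, or mild equilibration may leave sites unexchanged. Because laboratories disagree, check whether a longer exposure raises your value. Report it as the fraction exchanged under your protocol, and correct each sample with its own result.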